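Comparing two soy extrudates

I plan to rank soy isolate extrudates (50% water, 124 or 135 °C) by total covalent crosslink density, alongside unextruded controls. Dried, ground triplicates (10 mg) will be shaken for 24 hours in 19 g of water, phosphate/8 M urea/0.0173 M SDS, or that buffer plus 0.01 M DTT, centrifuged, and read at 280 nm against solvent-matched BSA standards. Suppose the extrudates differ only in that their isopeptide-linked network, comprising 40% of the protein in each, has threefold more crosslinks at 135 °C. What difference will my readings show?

Absorbance at 280 nm measures the protein left in the supernatant, mainly through its tryptophan and tyrosine. Water releases freely soluble protein, urea and SDS additionally release protein held by noncovalent interactions, and DTT releases protein held by disulfides. None of these solvents cleaves isopeptide bonds, so an isopeptide-linked network ends up in the pellet in all three.

Could extra crosslinks in that pellet still affect the readings? They would have to draw additional protein into the network or alter extraction of the remainder. In your scenario, the network contains 40% of the protein at both temperatures and everything else is the same. Tripling its crosslinks may make it stiffer and less swollen, but protein that was already insoluble simply stays insoluble. Each extrudate can release at most about 60% of its protein, or roughly 0.3 mg/mL at your loading. The unextruded controls will probably release more, which reveals network formation but not how densely the network is linked.

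To detect that difference, you would need to examine the pellet, for example by comparing equilibrium swelling in the reducing buffer or quantifying isopeptides by LC-MS after exhaustive enzymatic digestion.

Your readings will show no difference between the 124 and 135 °C extrudates in any solvent, beyond replicate scatter, so the assay will rank them as equal despite the threefold difference in network crosslinks.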